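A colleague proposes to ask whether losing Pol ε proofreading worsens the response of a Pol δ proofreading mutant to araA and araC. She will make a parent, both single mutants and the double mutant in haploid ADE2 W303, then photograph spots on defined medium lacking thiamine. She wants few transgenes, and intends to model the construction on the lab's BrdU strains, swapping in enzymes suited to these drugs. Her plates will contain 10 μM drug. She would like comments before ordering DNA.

The four genotypes suit the question, but I would change the construct and the choice of dose.

The BrdU layout would bring along the transporter hENT1, which she does not need for sensitisation. Ordinary yeast withstands araA and araC because it has too little kinase activity to activate them. In her background and medium, enough drug enters by native routes that human adenosine kinase (ADK) and human deoxycytidine kinase (DCK) make the cells sensitive by themselves.

She should order one construct for integration at LEU2, placing ADK between the TEF1 promoter and CYC1 terminator and DCK between the ADH1 promoter and terminator. All three mutants should carry that same insertion. Being ADE2, her strains can be assayed without adenine as well as thiamine, provided she supplies uracil and anything else they require.

A fixed 10 μM is a dose for strains carrying both kinases plus hENT1 and thymidine kinase, and she must find her own. She should spot threefold dilutions of transgene-free W303, the two-kinase parent and its Pol δ mutant on DMSO and on each drug from about 10 to 400 μM, photographing through day five. She is looking for a concentration at which the parent grows well and the mutant poorly. Should there be none, she should confirm that both kinases are expressed, then try adding hENT1 and repeat the series, although extra sensitivity from it has not been demonstrated.

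Before comparing genotypes, she should blot all four strains for both kinases, since uneven levels can imitate a polymerase effect. Gemcitabine makes a useful specificity control, as it inhibits parent and proofreading mutants alike in the four-gene background.

I recommend ordering the two-kinase construct and running the panel at each drug's calibrated dose, with a higher dose alongside to look for the weaker effect of Pol ε alone.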